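A virologist might reasonably suppose that a mutant enzyme which assembles properly lacks only what it was designed to lack. But one influenza polymerase variant, built to ignore the caps on RNA, also loses hold of the host's transcription machinery. That probably helps explain its quicker movement through the nucleus, for which cap binding gets undeserved credit. Precise edits can have broad effects.

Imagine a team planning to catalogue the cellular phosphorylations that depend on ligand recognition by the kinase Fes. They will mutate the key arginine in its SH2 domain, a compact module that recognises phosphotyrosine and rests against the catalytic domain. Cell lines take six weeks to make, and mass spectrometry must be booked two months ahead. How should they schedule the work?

Everything in that calendar rests on one change to a component with two connections, and loosening either may loosen the other. Read phosphotyrosine for the cap, and the catalytic domain for the host machinery. If the enzyme is simply weakened, the catalogue will include sites that never needed ligand recognition.

The evidence is narrow, but replacing this arginine with methionine can unsettle the kinase-activating surface of a folded domain with no ligand present. So the first booking should be for NMR. The team should compare ligand-free ¹H-¹⁵N HSQC spectra, which give roughly one signal per residue, for normal and mutant domains under identical conditions. They should map the changes onto the interdomain contact, try other substitutions if it is affected, and only then start the cell lines.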